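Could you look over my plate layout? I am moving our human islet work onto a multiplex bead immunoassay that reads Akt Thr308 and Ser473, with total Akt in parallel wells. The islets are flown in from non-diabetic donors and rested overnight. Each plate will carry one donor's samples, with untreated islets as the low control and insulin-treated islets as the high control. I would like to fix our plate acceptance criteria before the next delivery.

Validate the high control before setting any cutoff, because it may read the same as the low one. Islets handled this way frequently respond poorly to both insulin and IGF-1. Part of the cause is ongoing mTOR/S6K1 feedback on IRS proteins, which no detector can overcome. You could end up rejecting perfectly good plates.

Devote the first plate to finding a control that releases this brake. Prepare vehicle, IGF-1 at 100 ng/mL, mTOR-lowering MSDC-0160 at 10, 20 and 50 µM, and each of those doses with IGF-1. Treat 150 islets per condition in 1 mL of serum-containing medium for 90 minutes at 37°C. Rinse cold, then lyse in a kit-compatible buffer containing protease and phosphatase inhibitors.

Normalize each background-subtracted phospho signal to total Akt and then to that donor's vehicle. Your high control is the lowest-dose combination that clearly outperforms vehicle and IGF-1 at both sites.

Experience elsewhere is inconsistent, so repeat this across your own donors before fixing limits. Ligand alone is acceptable if it proves dependable.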